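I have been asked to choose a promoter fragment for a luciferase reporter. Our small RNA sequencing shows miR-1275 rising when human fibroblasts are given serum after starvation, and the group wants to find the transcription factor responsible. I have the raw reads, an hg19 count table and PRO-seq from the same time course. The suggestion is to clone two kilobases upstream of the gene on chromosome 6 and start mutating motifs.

A short read records a sequence without recording where it was made. Chance matches number about 2G/4^L for genome size G and length L, or roughly 0.4 for a human 17-mer. I also know that miR-1275 matches transcribed ribosomal repeats, which hg19 largely lacks. I could spend months dissecting a promoter that has nothing to do with the rise.

First I will query a telomere-to-telomere assembly with the mature sequence. Then I will remap the PRO-seq, keeping multimappers and ribosomal reads, against one full 45-kilobase repeat, the chromosome 6 locus and housekeeping controls. Reads on the correct strand that run past the shared bases will show which candidate responds to serum.

That only establishes transcription. To learn what supplies the mature molecule, I need sequence-confirmed hairpin deletions, assayed beside parental cells after serum addition. Reports on its origin conflict, and chromosome 6 could account for all of it, so I must check here. If the induced RNA disappears, I will clone the fragment. If it persists, the reporter waits.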